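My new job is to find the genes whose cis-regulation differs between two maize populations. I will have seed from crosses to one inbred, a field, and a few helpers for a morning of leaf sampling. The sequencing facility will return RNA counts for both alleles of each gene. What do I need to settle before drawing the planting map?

Allelic ratios in field maize leaves vary with the order of sampling at hundreds of genes, even across an hour and a half. Most genes show no detectable movement, but the ones I'm hunting may be fewer than the ones that move. So I can't give each population its own patch and visit them in turn.

Could I keep separate patches and just alternate between them? That would balance time alone, and nobody has settled whether time or position is responsible. I need the populations in adjacent pairs, inside randomised blocks, with each team walking in field order. The sample sheet needs columns for order, time, team and position.

I'll filter for reference bias, expecting the order effects to persist. Next I'll graph population against order and position. If they overlap, I'll regress log2(population allele/inbred allele) on population, block, team and each team's cubic order trend, weighting by expected precision from read depth. My report will count genes linked to order as well as genes linked to population.

If the populations end up sampled consecutively, I'll have a confounded contrast and an experiment to redo. I'm drawing the map in pairs.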